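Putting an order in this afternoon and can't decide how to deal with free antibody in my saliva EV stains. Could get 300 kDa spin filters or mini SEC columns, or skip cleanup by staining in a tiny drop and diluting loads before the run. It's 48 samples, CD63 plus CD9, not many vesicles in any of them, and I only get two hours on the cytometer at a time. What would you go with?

I'd stain small and dilute, because cleanup loses scarce vesicles and adds variation across 48 samples.

1. Spin the antibodies at about 17,000 g for 10 minutes to remove aggregates, and titrate each.
2. Stain in 10 µL for an hour in capped tubes, then dilute 100 to 200-fold in filtered PBS just before running.
3. Book three sessions of 16 samples, leaving time for rinses and antibody-only, unstained and detergent controls.

Tiny volumes can undercount CD63, though low input may protect you. Compare your richest sample in 10 and 100 µL at equal vesicle number and antibody concentration.

Pilot your weakest sample too, aiming for several hundred positive events in two or three minutes, well above the antibody-only tube. If background forces you to dilute too far for that, or CD63 needs the larger volume, switch to mini SEC, so add a few columns to today's order. Skip the filters, which can trap vesicles and retain antibody aggregates and PE conjugates.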